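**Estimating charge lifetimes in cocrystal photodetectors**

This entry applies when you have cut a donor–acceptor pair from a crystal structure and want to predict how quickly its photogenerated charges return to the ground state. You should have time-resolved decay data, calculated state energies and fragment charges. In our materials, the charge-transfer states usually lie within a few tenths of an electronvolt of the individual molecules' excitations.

Crowded excited states mix, and large ground-state gaps amplify the resulting transition-charge errors. Two-state fragment charge difference can therefore exaggerate recombination couplings 30- to 100-fold, while separation couplings change about threefold at most, in either direction.

1. Include the ground and all low-lying states, because apparent purity guarantees nothing.
2. Diagonalize their charge-difference matrix to separate neutral from charge-transfer blocks.
3. Transform the Hamiltonian and rediagonalize each block, so that interblock elements give the couplings.
4. Check convergence with extra states and compare with measured decays, because other groups' results are mixed.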